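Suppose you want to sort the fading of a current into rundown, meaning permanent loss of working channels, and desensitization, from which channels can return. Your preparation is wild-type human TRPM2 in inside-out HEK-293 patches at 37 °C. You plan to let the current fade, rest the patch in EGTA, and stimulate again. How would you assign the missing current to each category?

A human TRPM2 channel that stays silent in EGTA is not necessarily lost. Some current can reappear after ligand-free, Mg²⁺-free 10 mM CDTA, probably because trapped Ca²⁺ escapes, though the evidence is thin and the amount unknown. So give separate patches equal, ligand-free, Mg²⁺-free washes of EGTA, plain CDTA, and CDTA loaded to EGTA's roughly 1 nM free Ca²⁺. Recovery only in plain CDTA would favor trapping. Revived channels look quicker to inactivate, so don't consider them normal. Count whatever returns as reversible, and leave the remainder unassigned.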